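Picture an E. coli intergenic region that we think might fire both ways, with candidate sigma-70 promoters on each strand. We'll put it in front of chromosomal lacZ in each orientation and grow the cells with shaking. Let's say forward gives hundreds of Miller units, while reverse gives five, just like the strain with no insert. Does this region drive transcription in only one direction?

You can't tell yet. Forward is clearly active, but reverse is unresolved. An insert's background can be only about half the no-insert reading, so your five could include real transcription, however small the error bars.

So take the reverse construct and break each −10 element facing lacZ, swapping the adenine at −11 for thymine. Keep the length and junctions. Assay mutant, intact and no-insert strains together, in the same host, with at least three independent cultures each. If that five reproducibly drops, conclude that the region fires both ways.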